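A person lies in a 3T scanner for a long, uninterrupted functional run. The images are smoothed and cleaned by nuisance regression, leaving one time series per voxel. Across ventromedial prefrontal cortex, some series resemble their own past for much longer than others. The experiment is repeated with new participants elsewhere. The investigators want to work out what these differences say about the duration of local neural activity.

Model a voxel as the sum of independent neural, thermal and slow artifactual components, with variances N, W and S. Thermal noise is uncorrelated over time, so at nonzero lags the autocorrelation is

A(t) = [N·ρN(t) + S·ρS(t)]/(N + W + S),

where each ρ is that component's own autocorrelation. The temporal signal-to-noise ratio is tSNR = mean/√(N + W + S).

Increasing W lowers both quantities, which is why noise is expected to shorten timescales. Smoothing, however, averages away much of W. Near the sinuses, movement, breathing and drift may enlarge S. If ρS outlasts ρN, then A(t) rises as tSNR falls, and poor voxels imitate slow cortex.

It follows that tSNR can serve as a rough index of contamination. Compute it using the mean before denoising, and find the time T at which each fitted autocorrelation reaches 0.1. Fit T = α + β·tSNR within each dataset, then correlate the residuals between datasets. Agreement shows repeatable structure beyond tSNR without establishing that it is neural.

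This mechanism is untested and observations differ, so check the sign of β yourself, with and without smoothing.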